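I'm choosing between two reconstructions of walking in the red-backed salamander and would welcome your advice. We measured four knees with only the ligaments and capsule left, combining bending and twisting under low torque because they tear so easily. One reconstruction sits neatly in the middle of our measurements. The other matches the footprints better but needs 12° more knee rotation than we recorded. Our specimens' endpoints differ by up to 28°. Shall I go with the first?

Those measurements cannot decide it. Animals needn't walk in the middle of their passive range, and they can use poses that a few cadavers never reached. Twelve degrees is modest beside your 28° spread.

The most useful next step is to record live bone motion, with biplanar X-rays if resolution allows, and compare each reconstruction across the entire cycle. Little is known about the size of the discrepancy at the knee, so that also checks it for your species.

Until then, set out each knee's extremes with the two accompanying angles. Look for sparse sampling or early stopping near the pose you need, and load any spare knees further, rejecting runs that stretch or tear tissue. Find the smallest arccos((trace(AᵀB) − 1)/2) between the required rotation matrix A and your sampled matrices B. Compare it with each knee's overshoot of the other three, though this misses any shortfall they share.

Present both reconstructions under recorded and broadened limits. Abandon the second only if bones collide, the knee separates, or the recalculated gap far exceeds plausible variation.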